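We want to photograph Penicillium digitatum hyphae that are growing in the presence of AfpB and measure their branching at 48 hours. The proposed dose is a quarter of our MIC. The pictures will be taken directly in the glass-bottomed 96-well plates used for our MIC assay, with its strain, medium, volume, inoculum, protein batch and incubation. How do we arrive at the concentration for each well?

The usual rule takes a fraction of the plate MIC, and its weakness is that an MIC describes only the conditions that produced it. In shaken flasks, AfpB stops at least one P. digitatum strain at a sixteenth of the reported plate value.

Now follow the measurement. The MIC is the lowest tested concentration that prevents growth in these wells, so lower tested concentrations allowed growth there. Imaging repeats those same conditions, and the value therefore applies directly. Divide the MIC by four, dose the wells accordingly, and photograph them beside untreated wells at 48 hours.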